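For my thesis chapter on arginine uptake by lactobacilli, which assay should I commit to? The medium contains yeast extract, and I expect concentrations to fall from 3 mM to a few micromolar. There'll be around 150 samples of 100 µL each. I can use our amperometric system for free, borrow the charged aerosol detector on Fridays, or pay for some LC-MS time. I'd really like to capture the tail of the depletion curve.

Commit to LC-MS/MS, because the tail is where your other options are weakest. Arginine elutes near the void on the amperometric system, where yeast extract components can mask a few micromolar. Charged aerosol detection is unlikely to have enough sensitivity for the tail in that medium.

Use HILIC with an ammonium formate and acetonitrile gradient, positive electrospray and the m/z 175 to 70 transition. Mix 10 µL of supernatant with 90 µL of acidified acetonitrile containing isotope-labeled arginine to correct for suppression, then centrifuge. Calibrate over roughly 0.5 to 200 µM in sample terms, prediluting early samples 20-fold. Allow about two instrument days, and include ornithine and citrulline to see whether the deiminase pathway explains the loss.

Remove cells immediately at sampling and freeze two aliquots, because uptake continues in the tube. Pilot fresh medium, a late sample and that sample spiked with 5 µM before booking the batch. Sample more densely near depletion, and remember that yeast extract peptides can release arginine, so the curve shows net consumption.

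If money is tight, run the high concentrations by amperometry at about 200-fold dilution and buy LC-MS time for the last 40 or 50 samples. Use polypropylene vials for the amperometric runs, since unwashed glass can add a peak that reads as arginine. Measure ten across the changeover by both methods to establish that they agree.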